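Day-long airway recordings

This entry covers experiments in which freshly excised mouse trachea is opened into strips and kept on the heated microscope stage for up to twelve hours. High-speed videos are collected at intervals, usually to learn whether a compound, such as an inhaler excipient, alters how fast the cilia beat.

1. Dissolve 8.77 g NaCl, 0.309 g KCl and 1.80 g anhydrous D-glucose per liter. Beating stops in plain saline, and it slows without glucose even when potassium is present.
2. Omit calcium, magnesium and buffer unless your question requires them, because beating persists without them.
3. Dissect, hold and image in this bath at 37.5 °C, since chilling costs beating cells.
4. Compare against time-matched untreated strips from the same mouse, because frequency rises by roughly a third unaided.
5. Pilot the full duration, checking flow, viability and pH, because supporting evidence is limited.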